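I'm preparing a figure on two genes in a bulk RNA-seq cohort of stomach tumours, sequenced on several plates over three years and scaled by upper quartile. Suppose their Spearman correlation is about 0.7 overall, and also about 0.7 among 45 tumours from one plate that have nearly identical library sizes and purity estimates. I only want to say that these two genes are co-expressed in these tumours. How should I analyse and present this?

Report the correlation from your scaled data, and show the 45-tumour result beside it.

Scaled values do mislead in tumour cohorts pooled across periods with very different library sizes. Many genes' counts are not proportional to library size, so one factor per sample leaves trends in individual genes, and such cohorts show false correlations while missing real ones. The likely explanation is that two genes with similar leftover trends appear to move together, though library size may be a marker for other batch differences. Misleading correlations also track purity and flow cell chemistry. This is why a pooled cohort would normally be corrected with RUV-III and pseudo-replicates before its correlations are read.

Your subset settles the matter for this pair. Those tumours share a plate and hardly differ in library size or purity. A factor that barely varies cannot account for two genes rising and falling together, and the correlation is just as strong there as in the whole cohort.

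The usual analysis will therefore do.

1. Keep the upper-quartile values, and take logs for plotting.
2. Plot one gene against the other for all tumours, marking the 45 in a separate colour.
3. Give Spearman's coefficient and the number of tumours for both the cohort and the subset. Add a confidence interval to each, for example by resampling tumours with replacement and recalculating the coefficient.
4. State the subset's plate and its ranges of library size and purity in the legend, so readers can see how little these vary.
5. Describe the result as co-expression of this pair, and say that it persists with those factors held nearly constant.

You don't need to renormalize the cohort to support that statement, so make the figure with the values you have.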